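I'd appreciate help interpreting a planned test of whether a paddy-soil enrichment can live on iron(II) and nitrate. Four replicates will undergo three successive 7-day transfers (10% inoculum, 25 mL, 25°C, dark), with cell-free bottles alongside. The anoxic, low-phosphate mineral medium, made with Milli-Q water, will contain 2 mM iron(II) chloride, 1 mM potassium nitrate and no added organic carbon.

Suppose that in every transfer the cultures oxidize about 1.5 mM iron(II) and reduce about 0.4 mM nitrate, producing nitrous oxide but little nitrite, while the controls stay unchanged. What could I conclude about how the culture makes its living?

Let's put the electron balance up first. Oxidizing 1.5 mM iron(II) releases 1.5 mM electrons. Reducing 0.4 mM nitrate takes 1.6 mM if it ends as nitrous oxide, or 2.0 mM as nitrogen gas. So iron covers most or nearly all of the demand.

Could organics in the water be feeding the culture instead? At about four electrons per carbon, we would need 0.4 mM carbon, or roughly 5 mg/L. Milli-Q water typically holds around 0.005 mg/L, a thousandfold too little. Soil carryover is diluted a thousandfold by the third transfer, so we would see activity fade if that were the fuel.

We should also ask whether biologically produced nitrite oxidizes some iron chemically. It may, given the nitrous oxide, and cell-free nitrate bottles don't test that. But making the nitrite still takes 0.8 mM electrons, and iron is the only adequate donor supplied.

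We can therefore conclude that the community sustains itself by microbially driven, nitrate-dependent iron(II) oxidation, with denitrification at least as far as nitrous oxide and no need for added organics. Autotrophic growth is the likeliest reading. Incorporation of labelled bicarbonate into biomass would confirm carbon fixation directly.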